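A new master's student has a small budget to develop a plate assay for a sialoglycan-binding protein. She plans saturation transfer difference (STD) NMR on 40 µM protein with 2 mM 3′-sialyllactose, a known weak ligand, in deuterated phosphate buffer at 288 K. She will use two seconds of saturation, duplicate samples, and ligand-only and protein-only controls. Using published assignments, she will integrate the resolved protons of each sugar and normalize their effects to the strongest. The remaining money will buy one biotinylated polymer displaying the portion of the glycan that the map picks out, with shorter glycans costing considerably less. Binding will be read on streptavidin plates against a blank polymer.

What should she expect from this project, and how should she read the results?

The NMR will probably work. A weak ligand should exchange quickly enough to carry saturation into solution, a fiftyfold excess is suitable, and the controls cover direct irradiation and protein background. A single two-second saturation time biases the map according to how fast each proton relaxes, and overlap leaves galactose and glucose thinly represented. A full build-up series would reduce the first problem, but would probably leave the broad picture intact, with sialic acid strongest, especially its acetyl group, galactose weaker and glucose faint.

The greater risk lies in using that picture to choose the polymer. Trimming weakly saturated parts makes sense for a drug-like molecule with a self-sufficient binding core and an exposed tail. STD, however, reports closeness to protein protons, which is different from contribution to binding energy. Sugars bind substantially through hydroxyl groups, whose protons are invisible in deuterated buffer, and neighbouring residues set the linkage geometry. Galactose could therefore look minor and still be essential, while glucose may hold the recognized end clear of the polymer backbone. Normalization also guarantees that something scores 100%, whether or not that portion can bind alone.

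A map dominated by sialic acid could thus tempt her into buying the cheap monosaccharide polymer. Multivalency might rescue its binding, but the intact ligand is already weak, and a blank plate would leave her unable to distinguish an inadequate glycan from a failed assay, with no money remaining.

She should read the map as a description of which parts lie nearest the protein within intact 3′-sialyllactose, and spend the money on the polymer carrying the whole trisaccharide, in a smaller quantity if necessary. Concentration-dependent signal above the blank polymer would then support a working assay, while its absence would point towards presentation, detection or loss during washing, since the glycan itself is known to bind.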